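Someone mapping obstacles to protein synthesis would naturally assume that no band means no obstacle. But I've been reading that their method, toeprinting, sees only ribosomes that stay stuck on the RNA. At some real obstacles they probably fall off, and the site shows up only when a mutant protein traps them.

The general point is that an assay can demand something beyond the event it's meant to detect. Now for my own job.

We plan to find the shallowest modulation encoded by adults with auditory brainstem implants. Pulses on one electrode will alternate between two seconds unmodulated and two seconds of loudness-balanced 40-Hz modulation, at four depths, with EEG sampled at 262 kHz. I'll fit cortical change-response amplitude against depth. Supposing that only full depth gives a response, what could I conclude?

Encoding is my obstacle, and the cortical wave is my band. If the first can occur without the second, I'd be calling people insensitive to modulation that they encode. In cochlear-implant users this happens: the change response usually goes below full depth, leaving inflated or indeterminate fits. Its cause is unknown, so I have nothing to trap and need another readout. For brainstem implants it's only a suspicion, but enough to leave the shallower depths undecided.

To check, I'll test the 40-Hz steady-state response in the modulated halves of the same trials, after interpolating across pulse artifacts. First I'll get its delay from the slope of phase across 34, 37, 40 and 43 Hz. Near zero means artifact, while 30–50 ms is the neural benchmark from cochlear implants. The shallowest depth with a significant neural response will be my upper bound on threshold.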